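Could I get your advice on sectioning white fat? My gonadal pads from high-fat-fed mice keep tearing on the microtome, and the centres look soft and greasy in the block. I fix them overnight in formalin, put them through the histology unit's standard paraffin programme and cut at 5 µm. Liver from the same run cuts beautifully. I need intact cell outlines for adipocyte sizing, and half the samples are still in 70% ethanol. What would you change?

The centres are almost certainly underprocessed, because large fatty pads need longer than liver to fix, clear and infiltrate.

- Trim the remaining samples to 3 mm thick and refix for 24 hours in 20 volumes of formalin.
- Request a fatty tissue programme, with roughly three changes each of absolute ethanol, xylene and wax, 60 to 90 minutes per change, using vacuum for the wax. Trial one sample first.
- Chill blocks on ice, use a fresh blade and float briefly at about 40°C onto charged slides. Try 7 to 8 µm if tearing persists.
- Rescue greasy blocks by melting, dewaxing in xylene and reprocessing from absolute ethanol.

Keep section thickness constant and balance groups across processing routes, since shrinkage affects adipocyte size.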